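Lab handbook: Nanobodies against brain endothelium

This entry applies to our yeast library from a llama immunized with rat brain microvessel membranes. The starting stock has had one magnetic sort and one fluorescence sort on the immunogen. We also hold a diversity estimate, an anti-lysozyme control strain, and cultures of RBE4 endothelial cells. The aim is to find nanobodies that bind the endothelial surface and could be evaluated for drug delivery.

1. Subtract on decellularized RBE4 matrix from the first round onward. Matrix carried in the immunogen can make matrix binders the majority, and late depletion on collagen would probably leave most behind.
2. Start plates a week early. At 90% confluence, add a tolerated amount of 500 kDa dextran sulfate for 4–6 days to encourage deposition.
3. Strip briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, since enzymes would damage antigens. Rinse thoroughly and confirm matrix retention.
4. Block matrix and cell plates for 30 minutes in PBS with 1% BSA to reduce sticking. Pan in this buffer at 4°C.
5. Load 8 × 10⁶ induced yeast per matrix well of a six-well plate, covering diversity tenfold to preserve rare clones. Rock for two hours.
6. Transfer unbound yeast and two washes to live cells. Rock for two hours, wash three times, and scrape into SD-CAA.
7. Determine recovered/applied for both substrates, because anti-lysozyme cannot expose matrix binding. Repeat until cell recovery greatly exceeds matrix and control recoveries.
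8. Validate soluble nanobodies on live cells and sections. This procedure rests on limited evidence, and basement membrane binders also outline vessels.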